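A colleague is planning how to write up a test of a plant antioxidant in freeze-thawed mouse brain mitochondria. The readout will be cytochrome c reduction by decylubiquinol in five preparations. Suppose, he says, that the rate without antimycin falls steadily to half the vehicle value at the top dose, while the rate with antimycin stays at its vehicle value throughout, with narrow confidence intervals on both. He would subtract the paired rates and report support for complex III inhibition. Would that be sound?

Yes, it would. The subtraction becomes hard to interpret when a compound raises the antimycin-insensitive rate while the calculated activity shrinks. This appears to happen with 50 μM resveratrol in the same kind of preparation, where the total does not fall. A loss of that sort could reflect side chemistry, with or without real inhibition, and needs independent evidence.

In the case he describes, the rate with antimycin does not move. The change in sensitive activity equals the change in total rate minus the change in insensitive rate, and the last term is zero within narrow limits. The whole loss therefore comes from slower total cytochrome c reduction, which is the pattern that supports inhibition. Being an antioxidant does not disqualify the compound, and these readings would give him no rising background to investigate.

He should subtract as planned, show the two measured rates beside their difference in the same units, and report that the results support dose-dependent inhibition of complex III.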